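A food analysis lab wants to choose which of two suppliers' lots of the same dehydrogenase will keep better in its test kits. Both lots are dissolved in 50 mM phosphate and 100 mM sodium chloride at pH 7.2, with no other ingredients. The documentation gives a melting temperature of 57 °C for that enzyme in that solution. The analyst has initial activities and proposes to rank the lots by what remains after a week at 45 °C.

The ranking requires that both lots age while folded. For a two-state protein, the unfolding free energy is approximately ΔG = ΔH(1 − T/Tm). The folded-to-unfolded ratio is exp(ΔG/RT), so the unfolded proportion is

1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]).

Everything thus depends on the melting temperature, Tm, belonging to the solution being heated. Added detergent can break that link. Scaffolded trimers of wild-type SARS-CoV-2 receptor-binding domain apparently fall from a Tm near 49 °C to one near 37 °C in 0.75% CHAPS, which calls for ageing at about 25 °C. Such effects are inconsistent across proteins, even in direction, so a detergent formulation should be checked with its own melt.

Here the enzyme is in plain phosphate and salt, exactly as documented, and no correction is needed. Taking T = 318.15 K, Tm = 330.15 K, R = 8.314 J/mol/K and an illustrative unfolding enthalpy ΔH of 300,000 J/mol gives under 2% unfolded.

The analyst should proceed at 45 °C, assay on days 0, 1, 3 and 7 against each lot's −70 °C reference, and favour the lot that declines more slowly.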